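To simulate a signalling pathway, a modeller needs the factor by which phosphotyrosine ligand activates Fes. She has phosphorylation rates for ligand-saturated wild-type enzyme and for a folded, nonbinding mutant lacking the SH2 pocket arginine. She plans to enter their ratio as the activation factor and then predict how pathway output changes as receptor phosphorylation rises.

Let unliganded wild type have rate v. Ligand multiplies this by L, while any mutational effect on the activating interface multiplies it by m. Her ratio is therefore vL/(vm) = L/m, which equals L only if m = 1. Folding cannot guarantee that.

Amide shifts report local surroundings, so compare matched, ligand-free ¹H-¹⁵N HSQC spectra of both SH2 domains and map the differences onto the active-state interface. Pocket-only changes support using the ratio. Interface changes leave m uncertain, so measure L directly using wild type with and without ligand.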